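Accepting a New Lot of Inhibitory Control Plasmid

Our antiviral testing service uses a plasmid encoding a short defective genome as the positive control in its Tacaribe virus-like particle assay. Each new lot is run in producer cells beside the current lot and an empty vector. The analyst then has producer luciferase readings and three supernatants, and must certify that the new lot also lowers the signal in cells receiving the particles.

Most analysts would first transfect the receiving cells with nucleoprotein and polymerase plasmids to obtain high counts. That can make a good lot fail, because surplus helpers largely hide interference, probably by relieving competition for them.

1. Seed untransfected cells for the acceptance test. They preserve the inhibition, while nanoluciferase supplies the sensitivity.
2. Run the same supernatants on helper-transfected cells. The evidence for masking is slim, and this checks it locally.
3. Add a blank from producers lacking polymerase, and dilute the empty-vector supernatant serially. Control counts must clear the blank and follow the dilutions, or differences in input could go unnoticed.
4. Express each lot as a fraction of empty vector in the same cell condition, since helpers shift the baseline.
5. Judge the lots on the untransfected fractions. Both should be similarly below one, even if their supplemented fractions approach one.
6. If untransfected counts are inadequate, titrate helpers by well area and repeat step 3 before rejecting anything. Even small doses might conceal inhibition.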